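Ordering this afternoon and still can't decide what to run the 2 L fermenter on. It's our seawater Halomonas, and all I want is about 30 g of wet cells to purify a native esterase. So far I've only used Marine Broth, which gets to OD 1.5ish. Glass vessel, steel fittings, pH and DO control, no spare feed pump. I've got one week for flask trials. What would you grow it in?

I'd run a rich, salty batch, aiming for OD 12 to 15, which should give roughly 30 g from 1.5 L. Per litre, use:

- 10 g yeast extract, 5 g peptone and 3 g ammonium sulfate, since ample nitrogen limits PHB storage.
- 80 g NaCl and 1 g monopotassium phosphate.
- 15 g glucose and 5 g magnesium sulfate heptahydrate, each autoclaved separately.

Order glycerol and antifoam too. Compare glucose with glycerol in baffled flasks with 50 mM MOPS, choosing on total esterase activity, as glucose may repress it. Try each at both 80 and 25 g/L NaCl, since Halomonas can need more salt once out of Marine Broth, though some strains prefer the lower level. If all disappoint, supplement Marine Broth with the yeast extract and pool two or three runs.

Run at your usual temperature, pH 7.5 and 30% DO, harvesting when DO rebounds. Use the lower salt if it does as well, and rinse the steel promptly, because chloride pits it.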